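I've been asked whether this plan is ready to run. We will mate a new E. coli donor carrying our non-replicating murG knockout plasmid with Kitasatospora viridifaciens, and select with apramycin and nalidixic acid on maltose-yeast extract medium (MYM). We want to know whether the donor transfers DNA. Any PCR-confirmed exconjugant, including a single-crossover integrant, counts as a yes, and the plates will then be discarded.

This resembles plans in which a wall mutant is missed because a medium that supports its later growth won't support its recovery. For unknown reasons, murG deletions behave that way, and have to be selected on high-sucrose LPMA before going onto MYM.

That only misleads me if my answer depends on recovering cells without murG. Any that arise here may well be lost. But single-crossover integrants, the usual first product, keep an intact copy, and they prove transfer just as well. The plan is ready. I'll select on MYM, confirm the cassette by PCR in a few purified colonies, and report whether the donor works.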